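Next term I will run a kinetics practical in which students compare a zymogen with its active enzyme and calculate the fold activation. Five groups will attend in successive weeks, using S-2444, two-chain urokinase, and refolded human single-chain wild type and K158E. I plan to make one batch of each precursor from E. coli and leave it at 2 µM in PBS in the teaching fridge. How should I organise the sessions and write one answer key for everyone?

Your key depends on the precursor rate, and under that plan it will drift. Wild type stored this way becomes roughly ten times as active within a month, so the last group would calculate about a tenth of the first group's fold activation. K158E resists plasmin, but its measured activity also goes up a little.

Students may ask why. For wild type, you can tell them firmly that two-chain urokinase cleaves the precursor and makes more of itself. For K158E the cause is unsettled. Urokinase might cut the altered site, but a trace of another protease or differences between assay days could also account for the rise. You needn't resolve that, because the handling is the same either way.

1. Put both purified precursors into 10 mM benzamidine for the term. This is the main change to your plan.
2. Immediately before the students measure, separate that day's portion from the benzamidine by size exclusion. Any carryover would slow their reactions.
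3. Have them assay promptly at 37 °C and pH 7.4, using 100 nM precursor and 50 µM S-2444, with a blank and a two-chain standard diluted to give a straight trace.
4. Have them subtract the blank, express rates per mole, and divide the two-chain value by the precursor value.

This routine is usable, but how far it holds back the gain isn't established, so rehearse it before term. Measure one batch fresh and after five weeks, at identical concentration with inhibitor removed, in several independent runs corrected for blanks and normalised to the standard. A rise greater than the spread among runs tells you that storage is raising the readings.

Even fresh precursor can carry enough two-chain enzyme to supply most of its colour, and the column cannot separate the two. The precursor rate is thus an upper limit, which makes the fold activation a lower limit. Mark each group on its own data, and award full credit for "at least this many times more active".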